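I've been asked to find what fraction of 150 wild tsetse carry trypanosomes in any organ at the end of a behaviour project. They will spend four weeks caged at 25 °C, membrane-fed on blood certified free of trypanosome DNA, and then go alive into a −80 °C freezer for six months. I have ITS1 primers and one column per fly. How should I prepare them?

Six months' storage might raise fears of degraded DNA, but at −80 °C it will keep.

What gives me pause is reading infection from total signal, since an assay blind to location also counts whatever is just lying there. Particles that settle onto an oil-water interface may be mistaken for an attached film in that way. My equivalent would be swallowed parasites, whose DNA reportedly lasts up to eight days in abdomens and 24 hours in heads. With freshly trapped flies, I would extract only head and proboscis to avoid overcounting.

But that error needs a recent infected meal. These flies' last chance of one will be 28 days behind them, over three times the reported window. An abdominal signal should therefore mean a persisting infection, which I've been asked to count. I'll crush each fly whole, purify the DNA and run the PCR.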